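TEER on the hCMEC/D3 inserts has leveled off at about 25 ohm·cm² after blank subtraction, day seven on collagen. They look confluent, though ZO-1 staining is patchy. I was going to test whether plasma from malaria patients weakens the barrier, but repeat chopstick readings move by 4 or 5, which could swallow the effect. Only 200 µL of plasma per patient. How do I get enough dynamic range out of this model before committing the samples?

I'd switch your main readout to tracer flux, because 25 ohm·cm² is normal for hCMEC/D3 and optimization rarely raises it much.

1. Use 6.5 mm inserts with 10–20% plasma in 100 µL apically, so triplicates cost 30–60 µL. Add heparin to prevent clotting, including in controls.
2. After exposure, add 1 mg/mL 70 kDa FITC-dextran and sample underneath over an hour.
3. Tighten the baseline with 48 hours of low serum, no VEGF, hydrocortisone (about 1 µM) and 10 mM lithium chloride.
4. Pilot healthy plasma with and without 10 ng/mL TNF overnight, alongside cell-free inserts. Commit samples once these separate reproducibly.

If they overlap, borrow an ECIS instrument for small-volume, fixed-electrode readings, or try primary brain endothelium.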